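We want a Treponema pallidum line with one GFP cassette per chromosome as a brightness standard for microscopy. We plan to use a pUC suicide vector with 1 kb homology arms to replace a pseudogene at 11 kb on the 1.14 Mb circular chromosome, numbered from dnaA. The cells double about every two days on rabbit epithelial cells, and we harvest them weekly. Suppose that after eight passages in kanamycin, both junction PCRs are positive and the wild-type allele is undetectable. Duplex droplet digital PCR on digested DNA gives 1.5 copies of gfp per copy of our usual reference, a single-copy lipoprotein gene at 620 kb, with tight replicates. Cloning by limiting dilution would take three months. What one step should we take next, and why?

Both junctions are present and the wild-type allele is undetectable, so the population looks like a completed replacement. The puzzle is the ratio of 1.5, which tight replicates make hard to blame on counting noise. Leftover wild-type cells would push it below one, so they can't explain it.

Free suicide plasmid should have been greatly diluted by eight passages. A simple single crossover would normally retain the wild-type allele, which argues against that too. A mixture of single and tandem cassettes remains possible, since digestion would separate the repeats and each would be counted. However, that requires an extra recombination event and a population split roughly in half.

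Then I look at where the two targets lie. The cassette is 11 kb from dnaA, presumably beside the origin. On a 1.14 Mb circle the terminus should be near 570 kb, so the reference at 620 kb is almost the last thing copied. Any chromosome partway through replication carries two copies of the cassette locus and only one of the reference. This assay therefore measures the origin-to-terminus ratio along with cassette number.

Does a two-day doubling time make that negligible? It would if replication took only an hour or so, but what matters is the fraction of the cycle spent replicating. A ratio of 1.5 requires about 60 percent, or roughly 28 hours. That implies very slow forks, but I have no grounds to assume that such a slow-growing organism has fast ones. Position alone could thus explain the result, in which case three months of cloning would return the same number.

I would repeat the duplex droplet PCR on the same digested DNA, using a reference a few kilobases from the insertion and outside both homology arms. Neighbouring loci replicate together, so a single cassette should give 1.0, whereas real extra copies would keep the ratio near 1.5 and justify cloning. I think a result near one is clearly the more likely, though it is not yet shown. It would mean one cassette per copy of that locus, with replicating cells still carrying more than one, which matters when interpreting their brightness.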